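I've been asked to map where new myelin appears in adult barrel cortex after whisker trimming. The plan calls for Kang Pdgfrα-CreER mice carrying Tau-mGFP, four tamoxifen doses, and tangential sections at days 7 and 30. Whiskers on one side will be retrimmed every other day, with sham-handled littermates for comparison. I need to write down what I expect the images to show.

Whisker regrowth would be the standard objection, but trimming on alternate days deals with it.

My first impulse is to predict scattered progenitors, followed by patches of sheaths. But I'm borrowing that picture from what the driver does with another reporter. A reporter is no neutral window: its locus influences both the chance of being switched on and the brightness in each cell type. I need a prediction for these two alleles together.

For this pair, I should expect GFP nearly everywhere at both times, despite Kang's specificity for oligodendrocyte progenitors (OPCs) with Rosa26-YFP. The observation is not widely replicated, and I can only guess that tau-expressing neurons contribute. Still, deprived and control barrels could look equally green, and I might wrongly report that sensory input makes no difference. Going down to one dose is unlikely to save the map, because the labeling occurs then too.

I'll propose Rivers Pdgfrα-CreERT2 as the tracing driver, with a small pilot at days 7 and 30 that includes vehicle and Cre-negative mice. That should show a resolvable subset of PDGFRα-positive OPCs, with premyelinating and internode-bearing progeny accumulating later. Only cells with internodes will go on the myelin map. To confirm a difference in new cells, or especially its absence, I'll use Kang animals without Tau-mGFP, put EdU in their water at 0.2 mg/mL for about 24 days starting on day 7, and compare densities of EdU-positive, CC1-positive cells.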